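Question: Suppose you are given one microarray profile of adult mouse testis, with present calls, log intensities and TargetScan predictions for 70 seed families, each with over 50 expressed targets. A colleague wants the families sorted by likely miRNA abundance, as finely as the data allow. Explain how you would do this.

Model answer: The task estimates a quantity from its consequences. Such estimates lose resolution once the quantity is too small to have measurable consequences, because smaller amounts then look the same.

Many miRNAs with unshifted targets have probably reached this limit. Raised sets tend to have long, GC-poor 3′UTRs, and may reflect gene properties. A full ranking would therefore put their miRNAs last without justification.

Only two classes are supported: lowered targets suggest abundance, while raised targets indicate no detectably greater scarcity than unshifted ones. Using all expressed predicted targets as background, I would test for lowering with one-sided Wilcoxon and Welch tests at p < 0.1, and select a similar number of families by their ratio of targets below to above the background median. Families supported by at least two methods become candidates for high abundance. All the others remain unranked, as showing no detected repression.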